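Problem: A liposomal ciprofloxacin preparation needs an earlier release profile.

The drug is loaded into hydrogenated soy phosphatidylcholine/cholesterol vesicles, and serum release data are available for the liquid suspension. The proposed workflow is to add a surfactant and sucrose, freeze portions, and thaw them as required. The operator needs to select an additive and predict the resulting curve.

Use polysorbate 20 or Brij 30, and freeze only if a burst followed by slow release is acceptable. Avoid polysorbate 80, whose freeze-thaw agglomeration is not prevented by sucrose. Even suitable additives mostly raise the starting free fraction, while internal crystallization roughly halves the release rate of whatever stays encapsulated.

Compatibility data are sparse, so freeze pilot portions, discard those developing sediment or haze, and select the concentration by free drug after thawing. To accelerate the entire curve, skip freezing and use 0.2–0.4% polysorbate 20 in hypotonic conditions.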